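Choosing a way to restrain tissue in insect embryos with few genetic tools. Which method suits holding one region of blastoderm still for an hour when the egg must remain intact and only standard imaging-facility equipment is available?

Laser cauterization with a two-photon microscope is the best fit. A brief near-infrared exposure sticks the blastoderm to the overlying vitelline envelope, giving you a local anchor without opening the egg or needing transgenics. It is best established in Drosophila, so expect to calibrate dose and focal depth for your species.

Remove the chorion if it is opaque and the egg tolerates it, then mount the target region against the coverslip under halocarbon oil. Find the envelope by autofluorescence and focus right where the cells touch it. In Drosophila, anchors made just 2 to 5 µm deeper tend to hold at first and then detach. Using 800 to 1040 nm, try a 30 to 50 µm line at about 50 mW at the sample for under a second, increasing the dose across spare eggs. Take the lowest dose that holds, and use several short lines for a larger region, refocusing for each. Lasting bubbles or leakage mean too much.

A scar alone doesn't prove attachment, so check that it stays fixed relative to the envelope for the full hour while neighboring tissue moves. Because the burned cells are damaged, pin the edges of your region, and include untreated eggs and eggs burned elsewhere.

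If there is no two-photon, try a pulsed UV ablation laser at low power, though it cuts more readily than it sticks. With neither, gentle compression under a coverslip on spacers can slow movement reversibly, but it affects the whole egg.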